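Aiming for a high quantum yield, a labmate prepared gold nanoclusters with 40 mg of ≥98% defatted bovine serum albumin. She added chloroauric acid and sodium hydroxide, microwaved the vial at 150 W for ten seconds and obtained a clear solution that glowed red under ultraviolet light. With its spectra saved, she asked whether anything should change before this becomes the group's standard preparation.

Write palmitic acid into the procedure at six molecules for every albumin. At her scale this is 0.93 mg, or 62 µL of a 15 mg/mL solution in ethanol. She can leave the reaction itself untouched, because adding it right afterward works about as well as adding it beforehand. The quantum yield should rise by roughly a quarter of its present value.

She got the biggest decision right by choosing high purity. However, a fat-free protein is not automatically a better host. Its readier unfolding offers little under hot, basic conditions, and it lacks the bound fatty acids that favor emission. Should the group prefer to use albumin as sold, the procedure should specify a ≥98% grade that has never been defatted, though that advantage is small and less certain than the response to added palmitic acid.

Support is limited to a single recipe and fatty acid. She can confirm the dose by sharing one new batch among four tubes containing zero, one, two and six equivalents. Every tube needs the same ethanol content and the same age at measurement, since these solutions brighten by themselves for about four days.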